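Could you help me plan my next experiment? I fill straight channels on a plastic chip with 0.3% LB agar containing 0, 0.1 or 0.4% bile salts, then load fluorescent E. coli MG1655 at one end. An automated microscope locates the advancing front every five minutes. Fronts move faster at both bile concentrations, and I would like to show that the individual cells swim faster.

Take the agar out first. Film cells grown and kept in each broth, without flow, and compare motile fraction and speed (path length divided by time). As little as 0.1% bile salts can soften 0.3% agar, so your faster fronts may simply face less resistance. The size of that bias is unknown, so compare bead sinking in sterile samples of your gels.

Next, load gently washed, bile-grown cells and washed controls into identical bile-free gel channels, imaging immediately. That removes the gel difference, but cells may recover, so matching fronts cannot exclude an effect during exposure.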